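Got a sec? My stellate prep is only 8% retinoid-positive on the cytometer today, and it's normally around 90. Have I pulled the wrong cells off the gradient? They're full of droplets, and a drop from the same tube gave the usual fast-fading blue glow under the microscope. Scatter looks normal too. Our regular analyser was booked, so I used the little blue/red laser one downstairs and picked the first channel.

Your cells are almost certainly fine, and it's the analyser. Retinoids need UV excitation, ideally around 325 to 355 nm, although a 405 nm violet laser also works. A blue/red instrument has neither, and its first channel is normally green fluorescence excited at 488 nm, so the 8% is probably ordinary autofluorescence. The droplets and fast-fading blue glow show that the vitamin A is there.

Carry on with the prep. If you need a purity figure, keep an aliquot dark on ice and run it today on a UV or violet instrument with a roughly 450/50 filter, leaving out DAPI. Otherwise, score about 200 cells on your microscope, photographing each fresh field before it bleaches.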